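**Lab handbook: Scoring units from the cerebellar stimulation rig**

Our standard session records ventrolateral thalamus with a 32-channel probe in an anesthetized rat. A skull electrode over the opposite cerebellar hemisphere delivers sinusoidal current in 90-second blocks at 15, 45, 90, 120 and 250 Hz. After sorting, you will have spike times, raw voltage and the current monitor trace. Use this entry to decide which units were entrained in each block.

Thalamic spikes often gather at two phases about 180° apart during cerebellar stimulation, most of all at the frequencies that entrain best. Ordinary phase-locking value and pairwise phase consistency can then approach zero despite tight locking.

1. Subtract a moving cycle-averaged artifact template and compare spike shapes across phases, because harmonics and missed spikes can imitate paired peaks.
2. Draw each unit's phase histogram in every block, because its shape can change with frequency.
3. Always obtain both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| from the N phases θ. This is the essential step, because doubling stops opposite peaks from cancelling.
4. Accept a response when whichever is larger exceeds 4.2/√N. This cutoff is conservative, leaving room for five tests, but confirm that your conclusions hold when you vary it.
5. Rescore with false periods unrelated to the stimulus or its harmonics, because bursting can inflate chance values.
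6. Log an accepted response as bimodal only if PLV2 exceeds PLV1, since a single narrow peak lifts both. The label describes the histogram and does not establish the wiring.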